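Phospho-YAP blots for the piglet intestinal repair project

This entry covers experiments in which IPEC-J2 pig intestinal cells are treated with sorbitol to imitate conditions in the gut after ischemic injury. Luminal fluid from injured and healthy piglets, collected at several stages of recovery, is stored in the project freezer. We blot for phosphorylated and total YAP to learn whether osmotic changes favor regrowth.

These band ratios arise from opposing responses. Around 0.1 M sorbitol, OXSR1 lowers YAP phosphorylation, apparently without NLK, and target genes rise. The customary 0.2 M or more raises phosphorylation.

1. Measure injured minus healthy osmolality, because piglets may differ from mice, whose regenerating colon gains only about 100 mOsm/kg.
2. Add 1 mM sorbitol per mOsm/kg gained, for 20 minutes, because overshooting can invert the result.
3. Run 0, 0.05, 0.1, 0.2 and 0.4 M alongside, because the evidence is limited, labs report mixed results, and pig cells may behave differently.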